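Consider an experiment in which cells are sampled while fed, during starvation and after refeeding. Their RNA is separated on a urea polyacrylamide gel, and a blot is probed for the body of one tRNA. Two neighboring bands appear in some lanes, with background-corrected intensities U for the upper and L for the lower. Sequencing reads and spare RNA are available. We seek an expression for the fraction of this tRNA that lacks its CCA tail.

A body probe detects intact and trimmed molecules about equally, so the desired fraction is f = trimmed/(trimmed + intact). It remains to decide which intensity belongs in the numerator.

Mobility depends on shape as well as length. Losing CCA changes length by only about 4%, and tRNA hairpins can survive in urea, so a folding difference could outweigh the shortening. That explanation is unproven, but reversal does occur. Tailless threonine tRNA from starved Trypanosoma brucei runs above intact tRNA on 8% polyacrylamide/7 M urea. Choosing L by habit there would report 1 − f.

We therefore need a property that depends on the end itself. After deacylation, a splint requiring complete CCA permits adapter ligation only to intact molecules. The band that shifts is thus intact. The other is the trimmed candidate, provided it survives mild alkali and fails to bind leader or trailer probes.

Require it also to track tailless reads through starvation and refeeding. Then f = U/(U + L) if the lower band ligates, and f = L/(U + L) if the upper does. Half molecules enter neither term.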